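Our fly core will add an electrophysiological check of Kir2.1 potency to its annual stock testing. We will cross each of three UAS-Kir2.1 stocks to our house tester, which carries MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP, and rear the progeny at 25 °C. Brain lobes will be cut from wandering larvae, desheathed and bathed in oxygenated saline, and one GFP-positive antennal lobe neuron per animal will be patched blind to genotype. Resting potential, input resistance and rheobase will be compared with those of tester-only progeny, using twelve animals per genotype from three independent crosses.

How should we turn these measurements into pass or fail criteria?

A potent Kir2.1 stock should hyperpolarize the cell, lower its input resistance and raise its rheobase, provided the patched neuron actually expresses the channel. CCAP-Gal80 might seem to threaten that, but it represses the marker and the channel together, so a clearly green cell has active Gal4. Sharing Gal4 between two UAS transgenes could reduce expression slightly, though equally for all three stocks. Cutting the lobes removes some synaptic input, which should not hide a conductance in the neuron's own membrane.

The likelier risk lies in scoring. A poor seal lowers input resistance and can raise rheobase, mimicking potency. However, damage depolarizes a cell, whereas Kir2.1 pulls it toward the potassium equilibrium potential, so reading the measurements together separates the two. Strongly silenced neurons may never fire, and discarding them as unhealthy would penalize your best stock.

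Twelve animals should resolve a large effect. If resting potential has a standard deviation near 6 mV, the 95% interval on a difference will be about 5 mV either way, or wider if crosses differ. I am more confident of the direction of these effects than their size in this neuron, so the cutoffs are working judgments to fix before unblinding.

Keep the recordings as planned. Pass a stock when, relative to tester-only progeny, mean resting potential is at least 8 mV more negative, input resistance is at least 30% lower and median rheobase is at least doubled, with all three crosses agreeing in direction. Rank hyperpolarized cells that never spike as having a rheobase above your largest current step. Fail a stock when the 95% intervals exclude effects as large as both the voltage and resistance cutoffs. Call anything between inconclusive, and repeat it before discarding the stock.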